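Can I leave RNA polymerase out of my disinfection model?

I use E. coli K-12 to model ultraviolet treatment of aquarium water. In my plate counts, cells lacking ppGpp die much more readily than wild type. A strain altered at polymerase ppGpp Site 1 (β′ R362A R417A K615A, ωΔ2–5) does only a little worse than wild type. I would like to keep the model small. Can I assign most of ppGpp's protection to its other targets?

Your genotype leaves I619, D622 and Q623 in place, and those residues hold ppGpp's guanine. That allele was designed from low-resolution structures and mainly removes phosphate contacts. Its mild phenotype can greatly understate Site 1, so you could be dropping the main protective route. Leftover binding is the plausible reason, though it remains unproven.

Repeat your dose series with β′ K615A I619A D622A Q623A, keeping ω intact. Expect sensitivity close to that of cells lacking ppGpp, with a small gap at low doses.

Before interpreting either mutant, titrate purified elongation complexes against 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration and Bmax is the plateau. Wild-type Kd should be roughly 17 µM, an approximate value because complexes can precipitate above 12.5 µM. A disabled site should bind too weakly to fit.

Finally, put the new allele into your ppGpp-null strain. At doses leaving countable colonies, it should add no sensitivity. Then use the new single mutant's curve in your model.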